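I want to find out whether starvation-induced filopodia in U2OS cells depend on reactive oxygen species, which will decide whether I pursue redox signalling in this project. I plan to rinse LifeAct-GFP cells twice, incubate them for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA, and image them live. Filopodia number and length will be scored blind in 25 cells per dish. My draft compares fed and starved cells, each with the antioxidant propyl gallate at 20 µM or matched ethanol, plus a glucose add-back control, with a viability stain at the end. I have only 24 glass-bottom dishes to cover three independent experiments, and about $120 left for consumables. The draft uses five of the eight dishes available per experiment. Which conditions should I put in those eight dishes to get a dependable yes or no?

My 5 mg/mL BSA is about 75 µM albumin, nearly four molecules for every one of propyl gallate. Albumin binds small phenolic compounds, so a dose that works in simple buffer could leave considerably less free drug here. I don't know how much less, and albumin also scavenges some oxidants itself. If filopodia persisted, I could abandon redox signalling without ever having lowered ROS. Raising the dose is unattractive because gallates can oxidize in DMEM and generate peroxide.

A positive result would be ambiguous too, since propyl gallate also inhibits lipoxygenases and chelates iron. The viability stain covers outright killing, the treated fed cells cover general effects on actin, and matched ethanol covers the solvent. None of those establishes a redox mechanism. Which species do I actually need to remove? H₂O₂ is the strongest candidate for a signal, since it is relatively stable and can cross membranes. Propyl gallate is no dependable way to remove it, and might add to it by reducing superoxide or by oxidizing in the medium. Unchanged or increased filopodia could then mean that I had supplied the very signal I meant to block. Catalase destroys H₂O₂ directly, fits my budget and works in the presence of albumin, so the BSA can stay.

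I'll use the three spare dishes for starved cells with catalase, fed cells with a sublethal dose of H₂O₂, and starved cells with propyl gallate plus catalase, keeping the original five and matching ethanol throughout. Before using any glass, I'll check that the enzyme clears peroxide in my starvation medium.

Suppression by catalase together with induction by peroxide, repeated across the three experiments, will be my yes. If neither happens, I'll set extracellular peroxide aside, without claiming to have excluded ROS inside the cell. Failure of propyl gallate alone won't count as a no.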